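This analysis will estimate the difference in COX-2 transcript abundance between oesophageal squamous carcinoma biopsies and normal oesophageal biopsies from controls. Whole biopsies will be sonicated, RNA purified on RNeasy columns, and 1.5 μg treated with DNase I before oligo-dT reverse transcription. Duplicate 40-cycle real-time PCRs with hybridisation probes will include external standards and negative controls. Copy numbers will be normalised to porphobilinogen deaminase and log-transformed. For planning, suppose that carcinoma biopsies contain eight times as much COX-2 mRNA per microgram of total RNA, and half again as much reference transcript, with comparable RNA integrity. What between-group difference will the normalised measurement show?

The normalised measurement should show about 5.3-fold more COX-2 mRNA in carcinoma than in control biopsies, because the eightfold rise in the target is divided by the 1.5-fold rise in porphobilinogen deaminase. After transformation, this is a difference of about 0.73 in log10 units, or 2.4 in log2 units. It is one third below the difference per microgram of total RNA, so we will report it explicitly as relative to the reference transcript.

One possible objection is that mRNA in a homogenised biopsy may not track COX-2 protein in tumour cells. That would matter for a claim about protein or its cellular source, but the quantity being estimated is transcript abundance in whole biopsies, and differences in translation cannot alter that ratio. Comparable RNA integrity, DNase treatment and external standards support measuring it equally well in both groups.

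The expected result therefore stands at approximately 5.3-fold higher normalised COX-2 transcript abundance in carcinoma, subject to ordinary sampling variation.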